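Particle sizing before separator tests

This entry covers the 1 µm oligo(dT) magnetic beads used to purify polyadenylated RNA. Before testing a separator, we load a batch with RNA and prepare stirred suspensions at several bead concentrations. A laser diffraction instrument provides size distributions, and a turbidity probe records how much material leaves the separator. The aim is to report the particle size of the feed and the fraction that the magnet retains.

Most people first suspend the beads in deionized water, expecting charged particles to repel best without salt. Yet RNA-loaded beads can agglomerate in water within minutes despite vigorous stirring, reaching roughly 3–6 µm as concentration rises. In high-salt lysis/binding buffer containing SDS, they stay near 1.1 µm.

1. Use loaded beads in the process buffer, such as Tris with 0.5 M LiCl and 1% SDS. Design for single beads, since easily captured clumps flatter a separator. Plain carboxyl beads stay single in water and would hide the problem.
2. Probe-sonicate before each run to reset the size, using one minute at about 50 kW/m³ for 0.4 L. Calibrate from the warming of water with P/V = ρ·cp·ΔT/Δt, where ρ is density and cp is specific heat capacity.
3. Size immediately and every five minutes while stirring, and confirm by microscopy. Begin with the highest concentration, which agglomerates fastest.
4. Continue sizing the feed during separation, because clumping both lowers turbidity and improves capture. If size drifts, sonicate again or model the measured distribution.
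5. Redisperse all stored beads. Refrigeration, even overnight in lysis buffer, produces clumps, as do freezing and drying. For freeze-dried beads, use ten seconds at about 1,350 kW/m³ in 15 mL.
6. Check binding capacity afterward. It tolerates the milder sonication, but the effects of stronger treatment and drying are unknown. Check RNA integrity too, as it is unverified at either setting.

RNA probably links the beads while SDS stabilizes them, but this is inferred from one bead type carrying purified RNA. If the cause matters, include unloaded oligo(dT) beads and detergent-free buffer. Check lysates separately, along with dilute wash and elution buffers, which may act more like water.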